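Material that comes along with a sample can suppress the reaction meant to reveal it. DNA extracts from sheep nasal swabs can inhibit a diagnostic PCR, possibly through excess background DNA, so tenfold dilution uncovers carriers that neat extracts miss. Having more target is no help if more interference comes with it.

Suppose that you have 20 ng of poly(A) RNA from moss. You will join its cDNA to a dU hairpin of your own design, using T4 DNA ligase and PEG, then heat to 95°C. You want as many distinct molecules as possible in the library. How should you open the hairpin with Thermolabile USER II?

Again, an enzyme must act on a target in mixed company, and may underperform.

| Swab test | Library |
|---|---|
| Undiluted DNA extract | Heated ligation |
| PCR | Hairpin cleavage |
| Missed carriers | Missed transcripts |

The remedies differ. Even after twofold dilution, USER II opens only about a tenth of ligated product, although free adapter cuts well in ligation buffer. The cause is unidentified. Purification brings cleavage to about 85% and loses around 10%, perhaps more with trace input.

Design the dU into the stem, where it cleaves better than in the loop. Clean the ligation on a silica column that keeps short single strands. To 16 µL of eluate, add 2 µL each of 10× CutSmart and USER II. Allow 15 minutes at 37°C, then clean again for PCR.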